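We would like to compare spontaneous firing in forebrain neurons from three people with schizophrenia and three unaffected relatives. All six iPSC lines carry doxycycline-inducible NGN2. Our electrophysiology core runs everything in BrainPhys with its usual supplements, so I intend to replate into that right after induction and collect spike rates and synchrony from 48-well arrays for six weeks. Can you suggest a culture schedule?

Settle when to introduce BrainPhys before you commit all six lines. Young NGN2 neurons replated directly into a different medium, Neurobasal Plus/B27 Plus, shift toward a posterior identity even when patterned for forebrain. They go on spiking, so recordings can hide the problem. A week's delay largely prevents it with Plus. Whether BrainPhys causes the same shift is unknown, so let a small pilot set your schedule.

1. Pattern the iPSCs for six days in 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. Do not substitute XAV939 for IWP2, as it blocks neural crest incompletely.
2. Follow with two days of 2 µg/mL doxycycline.
3. Replate into three sets of PEI-coated sister wells. One gets the core's complete BrainPhys at once, one gets it from day seven after replating, and one never gets it. At all other times, use standard Neurobasal with retinoid-free B27.
4. Include 2 µg/mL doxycycline, 10 µM Y-27632 and 500 nM RO4929097 at replating. On day two, exchange 70% of the medium with these additives maintained.
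5. On day five, apply 1 µg/mL mitomycin C for one hour. Replace it completely with each set's assigned medium containing 100 nM RO4929097.
6. Switch the second set on day seven.
7. On day 14, measure HOXA1, TBR1 and FOXG1 by qPCR, using the never-exposed wells as the reference.

An acceptable schedule maintains TBR1 and FOXG1 without increasing the posterior marker HOXA1. If the forebrain markers are low in every set, fix the patterning and repeat the pilot. If immediate exposure passes, seed your arrays in BrainPhys at 30,000 cells per well. If only delayed exposure passes, introduce it on day seven. If both fail, run the family comparison in Neurobasal with retinoid-free B27.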